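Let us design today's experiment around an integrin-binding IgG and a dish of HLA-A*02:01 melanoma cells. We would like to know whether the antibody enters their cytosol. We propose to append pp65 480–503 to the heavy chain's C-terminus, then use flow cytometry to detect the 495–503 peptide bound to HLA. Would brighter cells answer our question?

Notice that the construct and the epitope both end at 503. With its native upstream flank, such a fusion loads surface HLA from outside, so cells brighten even in the cold. Brightness alone cannot establish entry.

Give the epitope a native C-terminal tail, and that route is blocked. Display then requires arrival in the cytosol and processing. Length matters here: you need at least about seven residues to see any display, and thirteen to sixteen work best. For our melanoma cells, we will therefore fuse 480–516.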